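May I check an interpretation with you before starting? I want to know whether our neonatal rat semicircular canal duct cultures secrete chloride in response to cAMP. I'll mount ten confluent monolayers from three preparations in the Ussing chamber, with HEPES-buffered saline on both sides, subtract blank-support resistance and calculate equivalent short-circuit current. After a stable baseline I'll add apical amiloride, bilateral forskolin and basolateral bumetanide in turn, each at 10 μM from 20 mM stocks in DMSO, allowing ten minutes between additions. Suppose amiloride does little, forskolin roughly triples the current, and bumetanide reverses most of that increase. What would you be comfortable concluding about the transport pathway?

Equivalent short-circuit current reports net electrogenic transport, so the drugs have to identify the ion. Amiloride blocks apical ENaC, and its small effect means little sodium absorption by that route. Forskolin raises cAMP, and bumetanide blocks basolateral NKCC1, which loads the cell with chloride for apical exit. In HEPES saline, bicarbonate should contribute little.

Could the DMSO be moving the current? Each addition is a 1:2,000 dilution, or 0.05%, and each bath gets two, ending at 0.1%. Epithelia generally tolerate that well, and it is far too little to triple a current. The same solvent also accompanies almost no change, then a rise, then a fall, so the responses follow the drugs.

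I'd be comfortable concluding that these cultures secrete chloride in response to cAMP, supported mainly by basolateral Na-K-2Cl cotransport, with little amiloride-sensitive sodium absorption under these conditions. CFTR is the natural candidate for the apical exit, although these three drugs don't identify that channel.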